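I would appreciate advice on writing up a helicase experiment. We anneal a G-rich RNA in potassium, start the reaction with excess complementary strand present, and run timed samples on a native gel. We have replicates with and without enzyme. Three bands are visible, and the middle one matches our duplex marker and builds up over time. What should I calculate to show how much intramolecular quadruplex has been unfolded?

Duplex looks the same whether its RNA came from an intramolecular or an intermolecular quadruplex. Your slowest band may be the intermolecular form, and it could account for the entire buildup. Confirm the assignments with RNA alone, annealed in potassium and in lithium, which should reduce that band. Then express each band as a share of its whole lane and follow all three over time. Calculate 1 − m(t)/m(0), where m is the intramolecular share, usually the fastest band. Claim enzymatic unfolding only if that loss reproducibly exceeds the loss without helicase.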